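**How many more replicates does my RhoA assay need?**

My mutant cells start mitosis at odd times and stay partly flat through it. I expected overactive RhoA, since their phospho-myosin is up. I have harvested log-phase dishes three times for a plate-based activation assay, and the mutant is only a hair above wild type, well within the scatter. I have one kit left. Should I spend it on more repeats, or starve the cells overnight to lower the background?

**Accepted answer**

Your number comes from mixing cells at all stages of the cycle in one tube. If a fraction f has k times the normal activity and the rest are unchanged, you measure roughly 1 + f(k − 1). A doubling in a tenth of the cells would read as 1.1, easily lost in scatter. More repeats only refine that average, and starvation depletes G2 cells, the ones you most need.

Spend the kit on synchronized fractions. For each genotype, run a G2 arrest (about 9 µM RO-3306, 16–20 hours) beside a double thymidine G1/S arrest and an asynchronous vehicle dish. First use DNA staining to find the shortest blocks that enrich both lines equally without killing them. Lyse cold with no recovery period, since your mutant's altered timing could put it in a different phase after washout. Compare mutant with wild type within each condition, at equal protein, over three independent preparations.

Rac1 loss can raise RhoA specifically in G2, but support for that is narrow, so examine all three conditions. If you find an increase, try rescuing rounding with Y-27632 in freely cycling cells.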